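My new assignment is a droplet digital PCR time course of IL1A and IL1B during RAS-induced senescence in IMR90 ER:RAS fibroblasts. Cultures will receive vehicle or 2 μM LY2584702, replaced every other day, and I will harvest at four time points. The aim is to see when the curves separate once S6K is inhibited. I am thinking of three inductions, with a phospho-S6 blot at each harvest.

Three inductions might do for widely separated curves, but I should expect these to lie close together. At this dose, LY2584702 shuts down S6 phosphorylation in these cells and only nudges the two transcripts downward. Depleting S6K or inhibiting mTOR lowers them more. Clean blots therefore promise nothing about separation, and precise droplet counts won't remove variation between cultures.

I'll start with one late time point. Vehicle, drug, scrambled siRNA, siRNA against both S6K1 and S6K2, and 25 nM Torin1 will share a schedule, with phospho-S6 and both transcripts sampled on one day. Lingering phospho-S6 under the drug means my dosing needs work. If the knockdown or the mTOR inhibitor Torin1 fails to lower cytokines, I'll repair that control before going on.

Once those checks pass, the drug's own effect and the spread between inductions go into my power calculation. If the required replication is affordable across four harvests, I'll keep the inhibitor. If it isn't, I'll build the time course around combined knockdown.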